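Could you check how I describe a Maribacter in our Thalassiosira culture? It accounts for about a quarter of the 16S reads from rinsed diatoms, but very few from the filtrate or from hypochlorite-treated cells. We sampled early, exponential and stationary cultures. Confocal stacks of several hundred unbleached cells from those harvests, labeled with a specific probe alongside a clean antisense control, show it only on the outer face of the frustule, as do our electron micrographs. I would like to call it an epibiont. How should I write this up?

Go ahead and call it an epibiont. That word is risky when it rests on bleach depletion alone, because internal bacteria can also lose most of their read share, perhaps through DNA damage or removal of an extracellular stage. You have already located yours directly, in many untreated cells and throughout growth, so that ambiguity does not arise.

I would build the paragraph in this order.

1. Lead with the microscopy. Show orthogonal views, the antisense control and an electron micrograph, and state how many cells you examined at each stage.
2. Present the enrichment in rinsed diatoms over filtrate as evidence of close association.
3. Give the percentages before and after hypochlorite, and say that the decline agrees with the observed surface position. Leave them as read shares, since their ratio does not count bacteria inside or outside.
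4. Conclude that Maribacter is an epibiont of this strain under your culture conditions.

You need no further localization experiments to support that sentence.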